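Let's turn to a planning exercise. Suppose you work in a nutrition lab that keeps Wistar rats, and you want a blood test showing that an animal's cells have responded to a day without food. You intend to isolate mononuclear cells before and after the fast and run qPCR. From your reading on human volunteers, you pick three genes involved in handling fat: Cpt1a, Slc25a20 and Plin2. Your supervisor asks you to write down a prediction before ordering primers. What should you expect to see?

Most of you will have written that all three go up, as these PPARα targets do in people. But that prediction already breaks down in mice. In blood mononuclear cells from young male C57BL/6 mice, a 24-hour fast lowers Plin2 and gives no clear rise in the other two. The cells do respond, and you see it as a decline in three SREBP-1 pathway genes, Srebf1, Insig1 and Scd1.

Labs don't all get the same result, and a rat need not behave like a mouse, so treat this as a risk to test. If you simply demand a rise, you could throw away perfectly good samples.

Here is how you find out. Sample each rat fed and fasted, at the same time of day. Establish that it really fasted from its lower weight and higher blood ketones. Make sure your reference genes hold steady, then measure all six transcripts.

If your original three rise, use them. If only the SREBP-1 genes move as predicted across the group, build your rat test on their decline.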